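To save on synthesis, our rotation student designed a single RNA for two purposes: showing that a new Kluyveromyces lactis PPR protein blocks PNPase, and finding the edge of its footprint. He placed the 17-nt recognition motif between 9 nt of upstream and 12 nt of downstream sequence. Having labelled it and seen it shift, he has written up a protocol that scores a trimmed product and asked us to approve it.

Ask him to buy a second oligo that finishes at the motif or one nucleotide later, leaving a 3′ hydroxyl. His present design risks an empty lane despite real binding, because an overhang can let PNPase get going and plough through the complex. Use the new oligo for the first protection test, measuring how much stays full length against a protein-only sample and verifying digestion with BSA. Save the long oligo for mapping with Dis3. Support for this precaution is limited and varies between labs, so have him try PNPase on both.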